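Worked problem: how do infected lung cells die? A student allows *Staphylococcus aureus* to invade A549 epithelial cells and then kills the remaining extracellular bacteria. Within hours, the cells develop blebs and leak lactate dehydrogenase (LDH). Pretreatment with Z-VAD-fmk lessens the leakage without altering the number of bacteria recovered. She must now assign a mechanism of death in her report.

Such results can arise when a drug blocks either host or bacterial enzymes. Staphopain A from *S. aureus* causes blebbing followed by lysis, and purified staphopain A is sensitive to Z-VAD-fmk. Bacterial recovery is uninformative because early infection proceeds without this protease.

How much protection this explains remains unknown. To investigate, treat parental, protease-null and complemented infections, allowing the slower mutant time to kill. Express protection as 1 − (treated LDH / vehicle LDH), corrected for uninfected wells. Protection against the mutant indicates an additional target. Leave the mechanism unassigned until caspases have been tested by knockout.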